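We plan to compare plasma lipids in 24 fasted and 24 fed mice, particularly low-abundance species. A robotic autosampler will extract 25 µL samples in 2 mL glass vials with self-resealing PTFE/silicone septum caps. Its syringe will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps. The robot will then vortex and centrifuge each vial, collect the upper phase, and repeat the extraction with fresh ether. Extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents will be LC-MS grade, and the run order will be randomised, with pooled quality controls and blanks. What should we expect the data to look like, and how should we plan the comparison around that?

Fed plasma should generally carry more triglyceride, while fasting should raise acylcarnitines, against a shared background of abundant phosphatidylcholines. Whether scarce species can be compared depends on what else enters the source with them.

Drift is handled by randomisation and pooled controls, and recovery largely by standards added before extraction. Solvent impurities should be minor at this grade, and glass avoids most plastic additives. The cap, however, is inert only while its PTFE face is intact. Separate additions, collection and re-extraction imply about six punctures, with vortexing after the barrier is breached. Ether can then reach the silicone, swell it and extract siloxane oligomers. These should follow the lipids into the upper phase, and the larger ones will survive drying.

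From general mass spectrometry knowledge, siloxanes ionise well in positive mode, often as ammonium adducts, and form ladders spaced by 74.019 mass units with distinctive silicon isotope patterns. Such ladders are likely across much of the lipid mass range, especially late in a reversed-phase gradient, in samples and fully processed blanks alike. Their intensity is uncertain, but they could rival the lipids from only 25 µL of plasma.

Equal exposure in both groups does not make this harmless. Siloxanes would suppress coeluting ions and occupy the ten fragmentation slots, and blank subtraction cannot recover spectra that were never acquired. Feeding adds its own competition through triglycerides. A scarce lipid could therefore be identified in fasted mice and missed in fed mice at the same concentration. Pooled controls could look reproducible throughout, because they share the contamination.

The working expectation is thus a substantial silicone background, with patchy identification of the very lipids of interest. Before study plasma is used, the extraction should move to silicone-free closures or robotic uncapping, verified with a blank taken through the entire extraction. The groups should then be compared on aligned precursor peak areas normalised to internal standards, with identities assigned by targeted fragmentation of the pool, so that a missing fragment spectrum is never counted as a missing lipid.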